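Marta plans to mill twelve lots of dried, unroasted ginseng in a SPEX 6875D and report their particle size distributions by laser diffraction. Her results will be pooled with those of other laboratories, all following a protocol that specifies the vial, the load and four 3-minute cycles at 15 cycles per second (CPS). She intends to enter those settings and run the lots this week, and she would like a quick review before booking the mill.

The detail that matters is that the shared protocol fixes the rate. Marta's job is to produce powder the same way as the other laboratories, so that their numbers can be combined.

Rate does deserve attention when the aim is to get ginseng as fine as possible. In this mill, 15 CPS leaves a mean diameter about double that obtained at 10 CPS, and grinding for longer does not make up for it. Someone free to choose settings, and needing finer powder, should use 10.

Marta has no such aim. If she lowered the rate, her powders would be much finer than everyone else's, and a difference created by milling could be read as a difference between lots or laboratories. Comparing rates would use up root and nitrogen without changing the setting she has to use.

Her plan is right as written. She should use the specified vial and load, run four 3-minute cycles at 15 CPS, size all twelve powders the same way, and submit the results with the settings recorded.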